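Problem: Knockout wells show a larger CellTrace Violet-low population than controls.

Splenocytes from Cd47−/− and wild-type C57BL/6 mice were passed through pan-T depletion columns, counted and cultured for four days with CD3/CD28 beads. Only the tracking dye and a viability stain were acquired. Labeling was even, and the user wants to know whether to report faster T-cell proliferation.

Identify the dividing cells first. Immature NK cells lacking CD49b, CD11b and B220 escape cocktails relying on those markers. They are more plentiful in knockout spleens and divide in these cultures, especially when CD47-deficient.

Rerun both genotypes, staining CD3, CD4, CD8 and NK1.1 after isolation and at harvest. Compare CD3−CD4−CD8−NK1.1+ frequencies, seed the desired T-cell count divided by the CD3+ fraction, and assess dilution within NK1.1-negative CD4+ and CD8+ gates. How much carryover distorts results is uncertain, so compare against the ungated value and verify any remaining difference after further purification.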